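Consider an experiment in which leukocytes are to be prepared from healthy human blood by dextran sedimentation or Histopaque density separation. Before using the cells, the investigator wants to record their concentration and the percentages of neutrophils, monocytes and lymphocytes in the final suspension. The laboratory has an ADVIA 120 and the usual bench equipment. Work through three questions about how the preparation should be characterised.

Question 1. Which parts of the analyser's report describe the suspension correctly?

Answer. The total leukocyte count is usable, but the neutrophil and monocyte figures are not. The instrument separates these two types by peroxidase signal. After either isolation method, human neutrophils stain more weakly and some enter the monocyte gate. Monocytes are therefore overstated and neutrophils understated, while their sum is preserved. Release of myeloperoxidase is the favoured explanation, although an effect of the altered medium on the staining reaction has not been excluded.

Question 2. Could careful handling, another channel or a correction factor save the automated differential?

Answer. None of these is enough. The shift occurs even with gentle sedimentation and in almost pure granulocytes. The cells do hold their position in the baso channel, which reads nuclear features, but that channel cannot tell monocytes from lymphocytes. A correction factor would require knowing what proportion of neutrophils had moved, and that proportion is uncertain.

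Question 3. What procedure should the investigator follow?

Answer. If the donor's own differential is wanted, first run the fresh whole blood, for which the routine automated result is appropriate. After isolation, mix the suspension and measure its total on the analyser. Spin a portion of the same suspension onto a slide in a cytocentrifuge, let it dry and apply a Pappenheim stain. Identify several hundred leukocytes under the microscope, extending the count when monocytes must be estimated precisely. Divide each type's tally by the number examined, and multiply by the total concentration to obtain that type's concentration.

This approach is recommended from working use on separated cells, without a formal numerical comparison of the two differentials. Its advantage is that cell appearance is independent of peroxidase activity. The final record should contain the analyser's total and the slide's percentages.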